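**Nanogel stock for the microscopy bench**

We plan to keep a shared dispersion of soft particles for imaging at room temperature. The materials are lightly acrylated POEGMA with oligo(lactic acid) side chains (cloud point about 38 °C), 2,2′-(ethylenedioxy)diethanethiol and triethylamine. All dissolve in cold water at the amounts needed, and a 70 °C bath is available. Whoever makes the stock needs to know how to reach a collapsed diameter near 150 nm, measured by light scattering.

1. **Start in tetrahydrofuran (THF).** Mixing everything in cold water and heating rapidly meets the size target, but those particles redissolve before they can be imaged at room temperature. Particles dripped from THF persist.
2. **Dissolve the ingredients together.** Use 1 mL of THF for 0.5 mg of polymer, 97 µL of dithiol solution (0.97 g/L in THF) and catalytic triethylamine. Keep the whole procedure intact, since which feature matters is unresolved.
3. **Warm 3 mL of pure water to 70 °C.** Saline makes the particles oversized.
4. **Add the organic solution drop by drop with vigorous stirring.** Leave the vessel vented in the fume hood, as it releases flammable vapour.
5. **Allow two hours at 70 °C.** The first hour also drives off the THF.
6. **Measure diameter and count rate at 70, 25 and again 70 °C.** The cold reading exposes temporary aggregates. Release the stock when it swells and reshrinks and a control made without dithiol goes back into solution.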